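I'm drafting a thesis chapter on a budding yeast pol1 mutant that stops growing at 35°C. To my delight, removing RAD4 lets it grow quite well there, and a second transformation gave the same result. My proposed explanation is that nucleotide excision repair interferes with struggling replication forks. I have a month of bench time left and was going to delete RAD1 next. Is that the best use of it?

Spend the first week on a Pol1 western. If your allele makes an unstable protein, the doubles may grow simply because they have it back. Your second transformation does not settle this, because a sick, mutation-prone parent can yield suppressed cells each time.

1. Culture the two isolates you scored, their pol1 parent and wild type at permissive temperature. Try three hours at 35°C, adjusting until the parent's Pol1 is depleted, and include a loading control.

2. Compare the doubles with the parent. A recovered band means your chapter should report rescue accompanied by restored Pol1 and withhold the fork model. If the parent's band never fades, rely on the remaining steps.

3. Delete RAD2 instead of RAD1, whose recombination role would muddy the answer.

4. Backcross and dissect tetrads, return RAD4 on a plasmid, and sequence pol1. These tests distinguish an acquired mutation from an effect of losing RAD4.

Your model becomes defensible if Pol1 stays scarce, deleting RAD2 also helps, and the rescue tracks with the RAD4 deletion and is undone by the plasmid.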